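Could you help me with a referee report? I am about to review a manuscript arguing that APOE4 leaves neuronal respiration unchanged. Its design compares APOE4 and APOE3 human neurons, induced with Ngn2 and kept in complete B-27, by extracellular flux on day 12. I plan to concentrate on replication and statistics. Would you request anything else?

I would request a second medium and a later measurement. Presenilin-mutant neurons that appear normal at day 12 in antioxidant-rich medium can lose spare capacity in a reduced-antioxidant formulation, by day 12 with miR-9/9* and miR-124 or day 20 without them. If antioxidants are buffering the stress that distinguishes those mutants, an APOE4 defect might be concealed too. Findings are mixed across groups even for presenilin, so have the authors check directly:

1. Divide both genotypes on day 5 between their current medium and Neurobasal Plus containing 2% B-27 minus antioxidants, 1% each of CultureOne and GlutaMAX, 20 ng/mL each of BDNF and GDNF, 200 µM ascorbic acid, 300 µM dibutyryl-cAMP and 0.5 µg/mL laminin-511 E8. Feed every three days.
2. Obtain cell counts and maximal-to-basal respiration ratios on days 12 and 20, first subtracting non-mitochondrial consumption from each rate.
3. Favor the new formulation only if a deficit emerges reproducibly and APOE3 neurons stay healthy.

Recommend revision, with this comparison required to support the general claim.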